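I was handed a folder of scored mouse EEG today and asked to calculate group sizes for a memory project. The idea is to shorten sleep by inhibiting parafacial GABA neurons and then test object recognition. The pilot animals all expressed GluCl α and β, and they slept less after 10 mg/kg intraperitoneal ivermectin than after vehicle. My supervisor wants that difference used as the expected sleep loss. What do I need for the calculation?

I should get a new pilot before calculating anything. This dose can itself raise wakefulness and cut NREM and REM sleep, so I cannot attribute our difference to the neurons. I'll try 5 mg/kg, since 2.5 may do nothing. That narrow window is thinly supported, so I must confirm silencing and check that sleep is undisturbed in β-only mice, which lack working channels. The effect I need is ivermectin minus vehicle in two-subunit mice, less the same difference in those controls. Otherwise I could be sizing the project around a side effect.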